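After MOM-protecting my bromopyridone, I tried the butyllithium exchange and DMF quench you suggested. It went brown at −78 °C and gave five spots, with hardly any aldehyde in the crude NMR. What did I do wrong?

My best bet is that the MOM went on nitrogen, which is common with pyridones and worth checking before any lithiation. The N-MOM isomer has the same mass, but butyllithium can add to or deprotonate its ring, giving a brown mixture even with good technique.

Run a carbon NMR or HSQC on your starting material. The MOM methylene comes near 92 ppm on oxygen and around 72–80 ppm on nitrogen. A strong IR band near 1660 cm⁻¹ also points to N-MOM.

These are the causes to consider, likeliest first:

1. You have the N-MOM isomer. Try the gentler magnesium exchange below, or redo the protection with DIPEA (2 equiv) and MOMCl (3 equiv, a carcinogen) in dry DMF at room temperature. Silver carbonate in toluene, the usual choice for O-alkylation, can send chloromethyl ethers to nitrogen instead. Selectivity depends on the ring, so try a small portion and check the isomer again.
2. The lithiated ring scrambled or decomposed. If you do have the ether, MOM can direct competing deprotonation and bromine migration. Add BuLi (1.05 equiv) dropwise, keeping the internal temperature below −70 °C, and follow with DMF (3 equiv) within five minutes.
3. Something was wet or the BuLi was weak. This would mainly give debrominated or unreacted material. Titrate the BuLi, dry the substrate by evaporating it from toluene, and use sieve-dried DMF.

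To separate the last two, repeat the exchange on 50 mg and quench with CD₃OD after five minutes. Clean deuteration puts the fault in the DMF step, hydrogen in place of bromine suggests a proton source, and the same mess implicates the lithiation.

For the next attempt, I'd use iPrMgCl·LiCl (1.2 equiv) in THF at −20 °C, warming towards room temperature if quenched aliquots show slow exchange. Add DMF at 0 °C or below, allow an hour while warming, and work up with ammonium chloride, since stronger acid can remove O-MOM.

If that fails, the corresponding bromomethoxypyridine is often commercially available and avoids the isomer problem, provided your route tolerates demethylation later.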